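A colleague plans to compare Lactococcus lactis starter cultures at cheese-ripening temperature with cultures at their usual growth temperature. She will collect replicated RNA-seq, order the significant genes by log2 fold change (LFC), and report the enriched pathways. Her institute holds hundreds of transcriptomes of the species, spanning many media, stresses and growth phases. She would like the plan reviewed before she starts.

Ordering by LFC is standard, but it can mix the response to cooling with how readily each gene changes under any condition. More variable genes show larger changes in several bacteria, and in Mycobacterium tuberculosis this pulls enrichment toward habitually variable pathways. She needs to check both effects in Lactococcus.

From the institute's normalized data, she should fit each gene's standard deviation of log2(RPKM + 1) against its mean by LOESS. The residual plus the average fit is its plasticity. Next comes the Spearman correlation between plasticity and |LFC| for genes with adjusted P < 0.05. Without a positive trend, her plan stands.

With one, she should fit log10|LFC| against log10(plasticity) by LOESS for each direction, then calculate sign(LFC) × (10^e + 10^m) from the residual e and that direction's mean fit m. Enrichment is then run on both this score and LFC.

Nobody has established which ranking is more accurate. I recommend approval with this addition, reporting both results, independently confirming newly appearing pathways and retaining those that drop out as candidates.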